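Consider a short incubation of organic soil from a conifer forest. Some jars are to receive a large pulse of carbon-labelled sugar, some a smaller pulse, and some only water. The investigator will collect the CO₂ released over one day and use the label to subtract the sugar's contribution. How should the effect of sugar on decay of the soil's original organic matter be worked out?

Newly mineralised ammonium dilutes a ¹⁵N label, whereas ammonium consumption leaves the enrichment essentially unchanged. That lets us measure a response that CO₂ cannot show. It matters because, in spruce organic horizons, abundant glucose reduces native respiration while increasing gross mineralisation severalfold, and other conifer soils deserve the check.

Label triplicate jars of every treatment equally with ¹⁵N-ammonium, at equal moisture. Extract parallel sets at the start and within 24 hours, obtaining the pool size M and atom% excess E. For gross production m, dilution follows dE/dt = −mE/M. Constant rates make M linear in time, so, provided ammonium stays measurable and no immobilised label returns, integration yields:

m = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Subtract control values from m and from native CO₂. If the changes agree in sign, use CO₂ as the routine measure for that soil and dose. If they disagree, report the pair, and measure microbial biomass nitrogen and protein depolymerisation before saying which way decay moved.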